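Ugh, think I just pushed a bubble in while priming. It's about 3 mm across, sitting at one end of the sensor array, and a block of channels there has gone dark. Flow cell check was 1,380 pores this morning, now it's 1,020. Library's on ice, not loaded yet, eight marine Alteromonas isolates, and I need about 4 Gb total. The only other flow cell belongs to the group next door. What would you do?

I'd load it. With 1,020 pores you should get 4 Gb comfortably from a decent library, probably within a day, so there's no need to borrow next door's cell.

Leave the bubble where it is. The pores under it are almost certainly lost, and trying to pull it back can drag it across healthy ones. Do check for more air beneath the priming port. With the SpotON cover closed, set a P1000 to 200 µl, put the tip in the open priming port and dial up to 220 or 230 µl, stopping as soon as buffer enters the tip. Take no more than that, as the array must stay covered. Finish any remaining priming slowly, leaving a little liquid in the tip, then mix the library beads just before loading dropwise as usual.

Set the run for 72 hours so that you can stop when you have enough, and look at it after an hour to check that the dark patch hasn't spread. Judge by the weakest barcode, since your target works out at 500 Mb each, roughly 110×, and even 250 Mb should assemble well.

Keep any spare library in the fridge. If output tails off early because pores are blocking, wash and reload. I'd only go next door if most of the remaining pores die.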